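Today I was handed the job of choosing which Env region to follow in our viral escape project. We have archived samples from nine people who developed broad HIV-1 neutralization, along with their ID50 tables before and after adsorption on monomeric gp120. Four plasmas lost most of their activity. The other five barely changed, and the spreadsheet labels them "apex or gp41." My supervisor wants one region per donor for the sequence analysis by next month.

If those labels are wrong, I will look for escape in the wrong place. They assume that N332 antibodies would have stuck to the beads, but something like half of N332-dependent broad plasmas can be poorly depleted. Trimer preference or different glycans on recombinant protein might explain it, though the cause is unsettled.

My priority is therefore to run all nine plasmas against single and double N332-supersite glycan knockouts. I need the doubles because a neighboring glycan can stand in for a missing one. I will divide parental ID50 by mutant ID50 and look for losses in more than three backgrounds, preferably from different subtypes.

I also need to audit the adsorptions. Each should have had three or four rounds, separately with gp120 from several neutralized strains, followed by a cross-clade panel. A control-to-treated ID50 ratio above two counts as an effect. Weak depletion makes only the CD4-binding site unlikely, and only provisionally. My four depleted plasmas could still depend on the apex or interface.

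Alongside the knockouts, I will test positions 160, 166, 169 and 171, since N160 alone misses many apex responses. Interface mutants follow if activity remains unexplained. Reduced neutralization of kifunensine-grown pseudovirus would implicate glycans without locating them.

For the membrane-proximal region, I will require peptide competition against HIV-1 strains, as HIV-2 chimera neutralization often overcalls it. For the CD4-binding site, I want a resurfaced core to compete neutralization, or a non-broad antibody to that site to block adsorption.

Then I can choose each region from the median titer loss and the fraction of viruses affected, reading all assays together and letting consistent knockouts overrule failed adsorption. Some donors may stay mixed or undefined. Mutations can change conformation, so proof would take isolated antibodies.

Other groups do not always find poorly depleted N332 responses. I will tabulate both results for each donor to see whether we do.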